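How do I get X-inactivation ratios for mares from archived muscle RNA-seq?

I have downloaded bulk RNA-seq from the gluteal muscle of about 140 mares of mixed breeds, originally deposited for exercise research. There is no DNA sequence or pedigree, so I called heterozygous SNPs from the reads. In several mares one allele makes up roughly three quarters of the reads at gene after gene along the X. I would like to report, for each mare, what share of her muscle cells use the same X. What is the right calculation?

Best answer: Check each mare's autosomes before calling anything a share of cells. Some public libraries are imbalanced across the genome, and their X looks just like a skewed one. The cause is unsettled, though pooling, contamination and chimerism are plausible. An equal mix of a heterozygote and a homozygote, for instance, gives 0.75 at that site with no skew. Bias filtering, narrow intervals and agreement among genes cannot exclude this.

1. Correct mapping bias, require ten reads for each allele, and keep each gene's deepest SNP. Discard SNPs whose reference fraction, averaged over mares, falls outside 0.40–0.60.

2. Remove pseudoautosomal and escape regions. In mares provisionally at 0.70 or more, these appear as megabase bins averaging under about 0.65. Lower both numbers if few mares are skewed.

3. Fold each reference fraction r to x = max(r, 1 − r). Given at least ten SNPs, fit Normal(x; μ, σ) + Normal(x; 1 − μ, σ) by maximum likelihood, with μ between 0.5 and 1.

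4. For every mare, repeat the calling, SNP filtering and fitting on the two autosomes nearest the X in length, changing no thresholds. Balanced ones usually give 0.50–0.60, but confirm that baseline in your horses.

5. Reject a sample if either autosome gives 0.60 or more. Plot the three estimates against one another. Three high values indicate a global effect, while one high autosome suggests other allelic effects that could also touch the X.

6. Only where both autosomes pass, read the X's μ as the approximate share of sampled cells with the same active X. You will not know which parent it came from.

Passing this empirical screen does not exclude artifacts confined to the X, and X values under 0.60 are hard to tell from balance. Leave out highly inbred animals. You will also miss near-complete skew, which makes heterozygous sites look homozygous unless you have DNA genotypes.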